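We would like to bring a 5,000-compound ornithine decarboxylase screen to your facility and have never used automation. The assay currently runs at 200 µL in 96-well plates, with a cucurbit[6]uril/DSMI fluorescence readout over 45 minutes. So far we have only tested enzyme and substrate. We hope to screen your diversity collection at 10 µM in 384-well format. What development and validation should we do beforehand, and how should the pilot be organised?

Settle solvent compatibility first. A typical 10 mM library stock gives 0.1% DMSO, which displaces DSMI from cucurbit[6]uril and can erase most of your window, even with matched controls. The limit is roughly 0.005% but depends on conditions, so titrate from zero to 0.1% with and without saturating putrescine. You will probably need to dilute a separate reaction about 20-fold into reporter, checking that putrescine remains detectable, or switch to fluorogenic derivatisation.

Then miniaturise manually to 40 to 50 µL in black, nonbinding 384-well plates. Calibrate with putrescine in the complete mixture, including ornithine, PLP and DMSO, and keep salts low because cations also compete. Use ornithine near its Km and enough enzyme for a linear response below roughly 15% conversion.

Next, test the enzyme's tolerance to 0.1 to 1% DMSO, reagent stability over a screening day, and compatibility with 0.01% Triton X-100 to limit aggregation. Establish a dose response with DFMO, fixing the preincubation at about 30 minutes because its inhibition is time dependent.

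On the automation, run plates of vehicle and no-enzyme controls on three days, aiming for Z′ above 0.5, CVs below 10% and no edge effects. Then pilot about 640 compounds at 10 µM in duplicate on separate days, with 32 control wells at each end of every plate. Proceed if hits reproduce and Z′ holds.

Read aliquots before adding substrate and at timed intervals, since fluorescent compounds, quenchers and host binders can all mislead. Counterscreen hits against reporter plus putrescine without enzyme, and confirm dose responses by an independent method such as LC-MS.

The full screen takes 16 plates, or about 300 mL of assay mixture, plus detection plates and reporter. Reserve one enzyme batch covering three times that for validation, dead volume and retests.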